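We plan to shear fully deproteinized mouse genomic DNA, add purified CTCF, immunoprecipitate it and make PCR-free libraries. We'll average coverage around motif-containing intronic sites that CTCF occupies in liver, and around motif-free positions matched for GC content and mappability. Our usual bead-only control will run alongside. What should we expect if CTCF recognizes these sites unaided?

Your sites are picked for having distinctive chromatin in cells, which raises a familiar question: could something besides binding lift their counts? A group can score highly just by being easier to sample. In ordinary ChIP-seq, intronic CTCF sites can show a two- to threefold bump before the antibody is even added, probably because exposed DNA is fragmented and recovered more easily than its packaged surroundings.

That requires chromatin to be present during fragmentation and recovery. You strip the proteins off first, so the liver's open and closed regions no longer exist in your tube.

Expect a peak centred on the motifs, with little at the matched positions or in the bead-only sample. Run the comparison as planned, and read that pattern as binding to naked DNA under your assay conditions.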